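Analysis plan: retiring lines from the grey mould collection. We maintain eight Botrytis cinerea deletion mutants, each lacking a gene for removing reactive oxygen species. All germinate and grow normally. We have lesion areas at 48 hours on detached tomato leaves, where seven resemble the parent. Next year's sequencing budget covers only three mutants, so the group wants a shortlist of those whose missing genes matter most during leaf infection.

Ordinarily we would rank the existing lesion areas, but detached tomato can conceal detoxification defects, so we could discard the most informative lines. Before shortlisting, we will inoculate all strains simultaneously on tomato and attached bean, Nicotiana benthamiana and Arabidopsis. We will fit strain, host and strain × host, accounting for run and plant, and rank within hosts if the interaction is supported. Evidence for this panel is limited, so we will pilot it. To implicate host oxidants, we will require burst-impaired Arabidopsis to benefit a mutant proportionally more than the parent.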